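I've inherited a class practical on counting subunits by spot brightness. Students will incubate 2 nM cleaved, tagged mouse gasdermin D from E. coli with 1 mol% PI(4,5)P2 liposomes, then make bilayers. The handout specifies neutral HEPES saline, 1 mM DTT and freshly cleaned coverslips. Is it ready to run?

One ingredient is there purely as support, yet in vast excess, where incidental chemistry can take over. I remember that concentrated ascorbate, added to feed a light-driven dye catalyst, can dissolve its active aggregates, probably by exchanging counterions. If DTT undermines my assemblies, students will see little and think that the protein barely binds.

Routine reductants at 1 mM can indeed keep nanomolar gasdermin D from staying on membranes. That isn't everyone's experience, so I'll rehearse with and without DTT, checking both stocks for carryover. The handout will omit reductant and ask for spot density before brightness fits. Because E. coli can yield protein that is already S-acylated, I'll also test our batch by hydroxylamine capture before considering any cysteine protection.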